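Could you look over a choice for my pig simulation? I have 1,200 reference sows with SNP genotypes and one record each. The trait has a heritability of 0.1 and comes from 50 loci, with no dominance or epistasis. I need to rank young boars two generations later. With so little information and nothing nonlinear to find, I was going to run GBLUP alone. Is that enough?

Add a tuned random forest, because it may well win. With 50 loci, a few carry much of the variance. Trees can focus on nearby markers, whereas GBLUP shrinks all markers alike. Your small reference and low heritability favour that advantage. Tune on a spare replicate, run both models on 20 shared replicates, and report paired differences in correlation with true breeding values, with standard errors. Repeat with 100 and 5,000 loci, where the forest should slip behind while GBLUP holds steady. Expect a modest gain, and confirm it, since these thresholds come from one simulation design.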